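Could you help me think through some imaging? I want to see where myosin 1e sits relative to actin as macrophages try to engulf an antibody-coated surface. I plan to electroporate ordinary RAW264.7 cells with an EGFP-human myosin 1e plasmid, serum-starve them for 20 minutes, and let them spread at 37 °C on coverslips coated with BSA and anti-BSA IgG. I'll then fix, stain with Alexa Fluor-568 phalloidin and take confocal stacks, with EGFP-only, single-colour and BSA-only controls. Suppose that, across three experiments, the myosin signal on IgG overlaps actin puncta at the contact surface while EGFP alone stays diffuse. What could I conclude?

Let's start with what the green channel measures, which is the amount of EGFP in each small optical volume. A spot could be bright because myosin is recruited there, because there is more cytoplasm, or because phalloidin signal leaks across. If myosin had no preference for these sites, we would expect a smooth cytoplasmic or membrane signal with red puncta on top. Diffuse EGFP argues against a thickness effect, and our single-colour samples test for leakage.

Myosin 1e also binds lipids, so could we just be seeing extra membrane? Soluble EGFP doesn't control for that. To explain the result, though, folds would have to coincide with the puncta on a surface pressed against glass. That is much more plausible at the ruffling edge than across the flat contact, and our stacks help separate the two. A membrane marker would settle it if the enrichment were faint.

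Next we should ask whether extra copies of a tagged human protein could go somewhere the native one doesn't. Overexpression can saturate binding sites, but that usually raises the diffuse background or produces aggregates. It would have to create a new preference for these actin structures to mislead us. Myosin 1e is well conserved, is normally expressed in macrophages, and has actin- and membrane-binding domains suited to this location, so that seems unlikely. Seeing the same pattern in dim cells would be reassuring.

Provided the single-colour controls are clean, we can conclude that EGFP-myosin 1e concentrates at F-actin puncta at the contact surface of RAW264.7 cells during frustrated phagocytosis, and that it probably reflects where the native protein goes. If the BSA-only cells lack this pattern, we can also call it IgG-dependent. The overlap holds at confocal resolution, roughly 250 nm laterally and worse axially, so direct binding and a requirement for engulfment remain separate questions.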